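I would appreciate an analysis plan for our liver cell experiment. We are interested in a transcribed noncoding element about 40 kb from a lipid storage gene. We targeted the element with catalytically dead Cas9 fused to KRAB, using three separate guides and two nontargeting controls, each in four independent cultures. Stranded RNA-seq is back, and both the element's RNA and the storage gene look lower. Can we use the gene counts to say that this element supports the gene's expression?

Yes, a standard gene-level comparison suits this experiment. Counts beside a disrupted locus need extra scrutiny when DNA has been removed, since a surviving promoter can lose its termination signal and send a new transcript into the neighbor. Your dead Cas9 does not cut, so those signals remain in place on both strands and there is no deletion junction to investigate.

1. Check library quality and sample identity, then count uniquely mapped reads per gene with the correct strand setting. Use a principal component plot to spot outliers and batch effects.

2. Confirm that each guide reduced the element's own RNA. If the element is missing from your annotation, add its interval to the counting file.

3. Give the raw counts to DESeq2 or edgeR, treating independent cultures as replicates and including batch in the model if needed. Compare each guide with the nontargeting controls, and check that the two controls resemble each other.

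4. Report the storage gene's fold change, its uncertainty, and the adjusted P value for every guide. Agreement among guides matters most here, because an effect confined to one of several effective guides suggests an off-target site.

5. Look at the other genes in the region and make sure no guide sits near an alternative promoter of the storage gene. KRAB silences chromatin around its binding site, so a broad regional decrease would make the effect harder to assign to your element.

6. Confirm the change by RT-qPCR in fresh cultures, using reference genes that are stable under your treatment.

If the guides agree and the effect is selective, write that silencing the element lowers the storage gene, which supports a positive regulatory role in these cells. KRAB suppresses enhancer activity and local transcription together, so make the claim about the element. Showing that its RNA does the work would take a separate experiment.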